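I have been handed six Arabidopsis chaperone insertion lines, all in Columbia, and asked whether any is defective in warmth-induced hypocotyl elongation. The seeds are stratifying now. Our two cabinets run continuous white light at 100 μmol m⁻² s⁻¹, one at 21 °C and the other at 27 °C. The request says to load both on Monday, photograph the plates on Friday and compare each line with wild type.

Warmed from germination in constant light this bright, wild type will barely respond because CRY1 masks the effect. I would have little response for a mutant to lose, so I must choose intensity, schedule and day length together. I'll dim to about 10, where length should more than double. Keeping 100 would mean growing everything cool for four days, then warming half for four more. Short days can also work in bright light. I'll pilot wild type and *cry1* under our lamps, since the evidence is limited, expecting *cry1*'s percent response to fall below wild type's after dimming or cool pre-growth.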